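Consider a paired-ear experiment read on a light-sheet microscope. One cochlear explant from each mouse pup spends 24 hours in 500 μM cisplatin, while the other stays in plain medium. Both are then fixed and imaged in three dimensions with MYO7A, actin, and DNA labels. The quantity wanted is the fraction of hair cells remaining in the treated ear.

Dividing treated by control MYO7A counts confounds survival with detectability. Each count equals N × p, where N is cells present and p is the fraction visibly stained. With control p near one, the ratio equals survival × treated p.

This exposure can drive p toward zero, probably by inhibiting translation, so the ratio collapses even with full survival. A drug-free day restores p almost to one.

Therefore, measure N directly. Count phalloidin-labeled bundles or cuticular plates above intact nuclei, regardless of MYO7A, over matched lengths. Then survival = N(treated) / N(control).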